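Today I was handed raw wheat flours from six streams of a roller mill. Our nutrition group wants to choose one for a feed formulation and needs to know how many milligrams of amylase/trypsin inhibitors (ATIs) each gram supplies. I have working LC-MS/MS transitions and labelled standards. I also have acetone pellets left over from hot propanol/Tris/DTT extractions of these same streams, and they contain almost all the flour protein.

Those pellets would probably make me understate the dose. ATIs barely register in a protein balance, and that workflow tends to shortchange 0.19, 0.53 and the amylase/subtilisin inhibitor without improving CM-type recovery. My standards cannot account for missing protein. Since ATIs are salt-soluble, I will start from 50 mg of fresh flour and pool two 30-minute, room-temperature extractions, each in 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8). Experience elsewhere is mixed, so I will run two streams through both preparations in replicate and compare every inhibitor.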